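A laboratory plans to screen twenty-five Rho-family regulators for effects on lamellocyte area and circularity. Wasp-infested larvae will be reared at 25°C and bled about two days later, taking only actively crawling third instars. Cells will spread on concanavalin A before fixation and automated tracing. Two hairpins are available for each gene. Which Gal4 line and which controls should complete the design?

Prepupal lamellocytes are larger and more elongated, but taking only crawling larvae removes that source of false hits.

What remains is a race between the making of a cell and the loss of a protein. A hairpin acts on RNA, and its effect appears only as the existing protein turns over. Where cells develop quickly, a promoter that identifies the mature cell probably starts that process too late for longer-lived targets.

In this screen, the mature-cell choices are atilla-Gal4 and msnF9-Gal4. Either could leave enough regulator to support normal spreading, so the hit list would err on the short side. HmlΔ-Gal4 offers no escape, being off in lamellocytes.

The line to use is Tep4-Gal4 (Bloomington 76750). Although usually classed as a progenitor driver, it remains active in lamellocytes and depletes protein there while neighboring plasmatocytes keep theirs. It is also stronger in lamellocytes than atilla-Gal4, a comparison that rests on reporter brightness and not on knockdown.

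The controls must be chosen from what is known of this cell type. WAVE and Arp2/3 are needed for normal plasmatocyte shape, but their knockdown leaves lamellocytes looking normal, and would make a sound screen appear broken. Include frl, Rac2 or Cdc42 RNAi instead, with luciferase RNAi as the baseline. Calculate circularity as 4π × area / perimeter², and score the candidates once the positive control gives stellate cells with clearly lower values.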